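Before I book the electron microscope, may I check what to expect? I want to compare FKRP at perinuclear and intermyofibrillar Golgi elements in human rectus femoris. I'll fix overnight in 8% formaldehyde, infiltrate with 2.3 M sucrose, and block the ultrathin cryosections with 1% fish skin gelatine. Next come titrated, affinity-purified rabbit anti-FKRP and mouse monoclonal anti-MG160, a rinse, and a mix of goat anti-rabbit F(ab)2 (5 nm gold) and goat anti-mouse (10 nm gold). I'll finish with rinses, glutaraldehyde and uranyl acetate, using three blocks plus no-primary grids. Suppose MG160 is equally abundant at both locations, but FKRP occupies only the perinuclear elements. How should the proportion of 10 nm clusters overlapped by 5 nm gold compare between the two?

Let's take the 10 nm clusters as our denominator and ask what could put 5 nm gold beside them without FKRP.

Could the secondaries bind each other? Both are goat antibodies, so neither is the other's target. Could they bind the wrong primary? No-primary grids wouldn't reveal that, but rabbit and mouse primaries are a well-separated pairing, and cross-reaction is usually slight, especially with cross-adsorbed conjugates. Anti-rabbit binding to the MG160 antibody would also add similar overlap at both locations, since MG160 is equal. It would have to rival specific labelling to hide our contrast. Grids omitting each primary in turn would check both directions.

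Does chance overlap cancel? Not exactly, since cluster size and background may differ between perinuclear cytoplasm and the spaces between myofibrils. But with titrated, affinity-purified antibody and both locations on the same sections, that should be small beside real labelling.

So we expect clearly higher overlap at perinuclear elements, and near-background overlap at intermyofibrillar ones. The perinuclear value will fall short of 100%, because only some epitopes are accessible and labelled. The design suits the comparison, so we can book the microscope.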